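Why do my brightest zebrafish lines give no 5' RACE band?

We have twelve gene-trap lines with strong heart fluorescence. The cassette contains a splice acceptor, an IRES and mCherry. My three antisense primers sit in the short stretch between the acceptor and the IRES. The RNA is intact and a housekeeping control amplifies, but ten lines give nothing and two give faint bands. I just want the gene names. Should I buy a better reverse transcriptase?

Every transcript that makes red fluorescence must contain the mCherry coding sequence, but it need not contain anything upstream in your cassette. Host exons can splice to a cryptic acceptor just before the reporter, removing the IRES and all three primer sites. No enzyme would fix that. Your faint bands could be minority isoforms that make the design look correct.

Move all three primers into mCherry. Counting from its start codon, try positions 200–300 for reverse transcription, 120–180 for outer PCR and 50–100 for inner PCR. Avoid stretches shared with other fluorescent markers in your fish. Sequence even unexpectedly short products, since cryptic splicing shortens them.

Read upstream from mCherry until the match to the cassette ends, trim the cassette bases, and map the remainder. The junction should follow an AG in the cassette and coincide with a host splice donor. Confirm the insertion's position and orientation by genomic flanking PCR.

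Evidence for this bypass is narrow, and the primer positions are reasoned starting points. Your junction sequences will show whether it happens in your fish.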